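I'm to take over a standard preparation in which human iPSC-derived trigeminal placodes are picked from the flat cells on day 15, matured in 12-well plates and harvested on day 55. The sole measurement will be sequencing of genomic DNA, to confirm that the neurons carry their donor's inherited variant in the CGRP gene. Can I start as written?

This involves growing cells away from their neighbours, which can redirect their development. Picked placodes do lose CGRP expression, probably because the flat cells provide a fate signal. For a release assay, I would dissociate everything with Accutase and seed 200,000 cells/cm² on Matrigel with forskolin.

But that change can only mislead me if my measurement depends on which kind of neuron develops. An inherited variant is in the DNA whether the gene is active or silent. My neurons may well turn out non-peptidergic, and the sequence will read the same. I'll pick the placodes, mature them and extract the DNA as planned.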